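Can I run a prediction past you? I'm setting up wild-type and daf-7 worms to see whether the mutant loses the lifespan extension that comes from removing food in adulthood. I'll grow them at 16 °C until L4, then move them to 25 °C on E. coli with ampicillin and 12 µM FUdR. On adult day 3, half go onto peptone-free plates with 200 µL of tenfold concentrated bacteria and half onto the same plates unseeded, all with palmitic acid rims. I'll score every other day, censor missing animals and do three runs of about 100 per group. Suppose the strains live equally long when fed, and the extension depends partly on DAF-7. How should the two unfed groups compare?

Unfed wild type should outlive unfed daf-7, with the mutant still living somewhat longer than its fed controls. If both start from the same fed lifespan and only part of the benefit needs DAF-7, the mutant keeps a smaller extension.

Let me think about whether the mutant's other traits could distort that. It forms dauers at 25 °C, but you grow it at 16 °C until L4, which is past that decision. It also retains eggs, and starvation encourages internal hatching, which could mimic a lost benefit by killing mothers early. However, FUdR from L4 stops embryos developing, and by day 3 it has had plenty of time to act. Starved worms wander, but the palmitic acid rims should keep losses modest, and missing animals are censored.

So I'd expect wild type unfed to live longest, daf-7 unfed next, and the two fed groups together below them. Three runs of about 100 should resolve a moderate gap, and the genotype-by-diet interaction is the test of your prediction.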